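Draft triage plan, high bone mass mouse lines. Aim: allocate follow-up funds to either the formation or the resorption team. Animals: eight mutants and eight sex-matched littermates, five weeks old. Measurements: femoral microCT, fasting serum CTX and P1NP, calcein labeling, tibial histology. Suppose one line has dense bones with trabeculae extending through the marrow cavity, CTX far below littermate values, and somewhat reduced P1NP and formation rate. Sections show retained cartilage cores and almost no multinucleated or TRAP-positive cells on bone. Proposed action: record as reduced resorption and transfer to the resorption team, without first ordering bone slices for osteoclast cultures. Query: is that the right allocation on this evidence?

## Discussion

Dense bone filling the marrow could come from excess formation or failed removal, but your P1NP and calcein results both run against excess formation. Their modest reduction fits the usual coupling of formation to resorption. Retained cartilage cores point the same way, because osteoclasts normally clear that cartilage as the primary spongiosa is remodeled. Some is expected near the growth plate at five weeks, but age wouldn't explain a filled marrow cavity relative to littermates.

I do wonder whether processing could have hidden the osteoclasts, since acid decalcification and prolonged fixation can destroy TRAP activity. However, that wouldn't remove large multinucleated cells from the sections or lower serum CTX. Calcein binds mineral, but labeling doses shouldn't appreciably inhibit resorption, and both groups receive it. Feeding lowers CTX, which your fasting samples address. No plausible handling artifact accounts for all of these observations together.

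Would bone slices change the allocation? They are most useful when osteoclasts are present and you need to learn whether they can excavate bone. Here the cells are nearly absent, suggesting a problem with their development or survival. That could lie in the precursors or in the supply of signals such as RANKL from osteoblast lineage cells. Cultures given those signals might even resorb normally, yet the animal would still have a resorption defect. Locating the cause is therefore work for the receiving team.

I'm confident that this is the right allocation. Record reduced resorption, most likely osteopetrosis with few osteoclasts, and transfer the line without ordering bone slices first.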